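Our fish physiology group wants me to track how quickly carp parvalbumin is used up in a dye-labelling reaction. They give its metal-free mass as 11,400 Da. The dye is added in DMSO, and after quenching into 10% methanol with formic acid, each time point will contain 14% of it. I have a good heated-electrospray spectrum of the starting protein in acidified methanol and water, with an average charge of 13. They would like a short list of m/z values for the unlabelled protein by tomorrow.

I could simply copy 12+ to 14+ from my spectrum, but it was taken without DMSO. My instinct says that such a slowly evaporating solvent should add charge. At about 5–15% in a heated source, however, it can take charge away, and prior unfolding by acid does not prevent that. At 14% I could be down by around two charges, watching the weak side of the envelope and blaming suppression while the lower states grow.

For a first guess, I multiply 13 by 0.85–0.9 and get about 11 to 12. That factor comes from thin evidence on small heme proteins, and other labs see varying behaviour, so I need to test it on parvalbumin.

The essential job is to infuse unlabelled protein in the real quench mixture, with 14% DMSO and tomorrow's source settings, and collect the full envelope. I will work out the average as Σ(zI)/ΣI, weighting each charge z by its intensity I. Then I will take whichever three adjacent states add up to the most, because the average and the tallest peak can disagree.

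If they start varying the dye volume, I will need a DMSO ramp. I would hold the protein flow steady and trade a DMSO stream against diluent at constant total flow, in about forty one-second steps. I would allow for dilution and travel time to the source, and rinse between runs since DMSO hangs around in the lines.

Acid releases the calcium, so the metal-free mass goes into m/z = M/z + 1.007. Should 10+ to 12+ win, my list is 1141.0, 1037.4 and 951.0.

Before sending it, I will make sure that it includes the tallest peak and that sliding one charge up or down gains nothing. Then I will rerun the DMSO-free solution to look for carryover. Going above 15%, or switching to native buffer or unheated nanospray, would mean measuring again.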